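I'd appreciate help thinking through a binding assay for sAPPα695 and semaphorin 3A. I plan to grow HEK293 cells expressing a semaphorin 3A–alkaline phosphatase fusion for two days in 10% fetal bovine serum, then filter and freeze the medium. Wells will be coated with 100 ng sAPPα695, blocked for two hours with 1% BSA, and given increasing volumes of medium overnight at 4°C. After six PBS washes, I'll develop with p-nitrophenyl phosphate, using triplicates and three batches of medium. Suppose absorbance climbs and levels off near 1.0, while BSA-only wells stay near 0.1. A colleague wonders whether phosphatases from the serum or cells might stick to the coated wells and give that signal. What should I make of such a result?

Serum and HEK293 cells do contribute phosphatases, and filtering leaves them in the medium. To explain your signal, though, they would have to survive six washes and stick about ten times better to sAPPα wells than to BSA wells. General stickiness is already captured in the 0.1 background, and endogenous activity is usually small beside an overexpressed reporter. Selective capture on that scale is unlikely.

The fusion can also change before it reaches the plate, since furin-type proteases cleave semaphorin 3A and can separate some of it from the reporter. Free phosphatase should simply wash away, so this mainly reduces signal and makes medium volume an imperfect measure of intact ligand.

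At the final step, a plateau could reflect exhausted substrate, but an absorbance of 1.0 represents only roughly 0.1 mM product, compared with the usual millimolar substrate, and is within the reader's range.

I would read the result as saturable binding of the semaphorin 3A fusion to immobilized sAPPα695. Medium containing the phosphatase tag alone, matched for activity and serum, would answer your colleague directly, and I expect it to stay near background. Any affinity estimate needs the fusion concentration and should be reported as apparent.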